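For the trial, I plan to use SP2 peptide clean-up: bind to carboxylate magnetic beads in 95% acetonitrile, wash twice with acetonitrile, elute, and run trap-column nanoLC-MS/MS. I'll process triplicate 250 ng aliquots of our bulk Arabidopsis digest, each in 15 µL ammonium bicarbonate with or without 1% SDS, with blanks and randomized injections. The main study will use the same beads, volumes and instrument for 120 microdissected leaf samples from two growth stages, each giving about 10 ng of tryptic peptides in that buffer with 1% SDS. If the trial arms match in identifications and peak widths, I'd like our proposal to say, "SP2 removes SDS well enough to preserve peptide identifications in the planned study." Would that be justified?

If SP2 removes SDS well enough for your study, the two trial arms should match in identifications and peak widths. But they could also match if some SDS remained and 250 ng of peptide was enough to hide its effect.

The detergent challenge itself is realistic, since 15 µL of 1% SDS is 150 µg in both settings, handled with the same beads and volumes. Blanks and randomized injections address carryover and drift. The peptide load, however, is 25 times higher in the trial, so a similar SDS residue would mean about 25 times more detergent per peptide in your real samples.

That difference bears directly on your readout. At 250 ng, many peptides could lose half their signal and still be identified, whereas at 10 ng many more will be near the detection limit. SDS might also interfere with binding to the beads, causing losses that matter only when material is scarce. Matching peak widths would argue against chromatographic damage, but would not exclude ion suppression or poorer recovery. Nor can you rely on the trap column, because SDS is retained on reversed-phase material and can elute with the peptides.

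SP2 may well work at 10 ng, but this trial could pass either way, so it would not justify your sentence. Closing the gap only requires diluting the digest you already have.

Run the same trial with 10 ng aliquots in 15 µL, with and without 1% SDS, injecting the same fraction as you will in the main study. If the arms then match, at an identification depth sufficient for your growth-stage comparison, put the sentence in the proposal.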